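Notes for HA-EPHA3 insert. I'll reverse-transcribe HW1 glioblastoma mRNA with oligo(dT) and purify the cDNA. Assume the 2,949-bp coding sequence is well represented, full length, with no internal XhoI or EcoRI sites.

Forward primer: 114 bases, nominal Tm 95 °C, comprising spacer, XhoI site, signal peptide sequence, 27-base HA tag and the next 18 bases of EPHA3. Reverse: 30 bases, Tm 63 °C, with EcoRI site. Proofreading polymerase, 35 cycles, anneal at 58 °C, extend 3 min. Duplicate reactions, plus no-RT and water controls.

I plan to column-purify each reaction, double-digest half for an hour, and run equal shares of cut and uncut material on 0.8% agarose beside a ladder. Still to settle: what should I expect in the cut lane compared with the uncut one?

The obvious expectation is one band at about 3 kb in both lanes. The product is the 2,949-bp coding sequence plus 27 bp of HA tag and the short restriction-site tails, which comes to roughly 3,000 bp. With no internal sites, XhoI and EcoRI only trim a few bases from each end.

The feature that might undo this is the forward primer, whose nominal Tm is 32 °C above the reverse primer's. Could that mismatch leave me with no clean product to compare? It would matter if one primer couldn't bind at the annealing temperature, or if the long one primed all over the cDNA. However, the 95 °C figure describes all 114 bases paired, which isn't how it meets the original template. Extension starts from the 18 matching bases at its 3′ end, and the signal peptide sequence can add support by pairing upstream with the tag looped out. Annealing at 58 °C is reasonable for that and for the reverse primer. Once the tail has been copied, the whole forward primer matches. Specific amplification still requires both primers, the target is well represented, and three minutes is enough for a typical proofreading enzyme to copy 3 kb. The Tm gap is no reason to expect failure.

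Digestion removes roughly 10 to 20 bp in total, well under 1% of the length, which 0.8% agarose cannot resolve. The clipped ends will be invisible. Both duplicates should look alike, with no 3 kb band in the no-RT or water controls.

The simple expectation therefore holds: cut and uncut lanes should each show a band at about 3 kb, at the same position and with similar intensity. This confirms the size and that the insert survived digestion intact. Whether the ends were cut will only become apparent at ligation.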